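Proton NMR of fecal extracts is meant to measure metabolites by their peak areas. A broad, variable background, probably from residual macromolecules, can lie beneath the peaks and be counted with them, making scarce metabolites look more plentiful.

Microbiologists estimate the spore compound dipicolinic acid from ultraviolet absorbance after boiling. Unidentified material absorbs at the same wavelength, so a mutant nearly devoid of it can pass as normal. Neither instrument knows which substance supplied its signal.

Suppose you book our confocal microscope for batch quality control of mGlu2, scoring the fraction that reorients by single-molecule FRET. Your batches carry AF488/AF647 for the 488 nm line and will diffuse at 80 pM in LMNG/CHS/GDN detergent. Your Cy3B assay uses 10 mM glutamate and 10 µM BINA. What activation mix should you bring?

Here too a faint target shares its measuring window with far more abundant material, whose signal will be added in. Your bursts are the small peaks, and BINA supplies the raised baseline. Limited evidence shows that it adds background at 488 nm, probably fluorescence. Buried bursts and distorted efficiencies could make you misgrade a batch.

An NMR user can filter out the interference, but you need your modulator, so please bring a mix giving 1 µM BINA and 10 mM glutamate. This should preserve both distinct bursts and full reorientation. Verify beforehand that 1 µM matches 10 µM on your Cy3B reorientation sensor. Also bring protein-free buffer with and without BINA, so that we can measure and subtract the remaining background in each channel.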